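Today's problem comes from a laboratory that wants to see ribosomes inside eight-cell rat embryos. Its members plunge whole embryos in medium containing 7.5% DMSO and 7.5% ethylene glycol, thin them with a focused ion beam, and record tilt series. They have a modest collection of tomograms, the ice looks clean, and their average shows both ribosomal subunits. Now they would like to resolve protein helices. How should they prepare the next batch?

You might suggest collecting more of the same. But cryoprotectant reduces the contrast between protein and solvent, and alignment depends on that contrast. Clean ice tells you that you added enough. It cannot tell you that you added too much.

So make the specimen smaller, and then lower the dose to match. An intact mouse embryo takes 7.5% of each agent. Its isolated 6/8-cell blastomeres, about 35 µm across, vitrify reliably in 2.33% of each, roughly a third as much, while 1.75% is insufficient. For rat, treat the mouse procedure as a starting point, and aim to plunge within ten minutes of starting dissociation.

First, remove the zona with about 10 seconds in acidic Tyrode's solution, and wash five times in KSOM. Second, incubate for up to 2 minutes at 37°C in PBS with 0.5% trypsin and 1 mM EDTA. Third, give five brief washes in PBS with 4% BSA and 0.5 mM EDTA, and separate the cells there with a 50 µm pipette. Fourth, incubate in KSOM with 1.75% of each cryoprotectant for 3 minutes, then 2.33% for 3 minutes. Fifth, transfer the cells in 2–3 µL of that solution to glow-discharged 200-mesh gold R2/2 grids. Spread them out, because close neighbors vitrify poorly. Finally, blot for about 6 seconds at 25°C and 95% humidity, and plunge into ethane.

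Now comes the part I most want you to remember. Try doses above and below this one, and keep the lowest that reliably gives vitreous lamellae.

How much resolution the dose alone buys is unknown, so compare contrast at matched thickness and defocus. Then plot 1/d² against ln N, for resolution d and particle count N. The slope is 2/B, and a smaller B means better data. To check for damage, confirm that reaggregated cells form blastocysts and that your ribosome matches the intact-embryo map.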